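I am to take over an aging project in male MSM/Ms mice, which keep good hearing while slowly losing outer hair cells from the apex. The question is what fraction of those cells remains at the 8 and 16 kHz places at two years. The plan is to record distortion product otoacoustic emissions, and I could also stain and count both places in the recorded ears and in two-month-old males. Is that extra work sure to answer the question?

Yes, provided the tissue is intact, because counting measures survival directly at those places. Without it I could badly overestimate what remains. In these mice, emissions can stay nearly youthful with roughly half to three quarters of the local outer hair cells gone, and nobody knows why.

Counts won't show whether the survivors work, but I wasn't asked that. I will label with anti-myosin VI and phalloidin, count outer hair cells over 100 μm at each place, and report survival as 100 × old count / mean young count at the same place.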